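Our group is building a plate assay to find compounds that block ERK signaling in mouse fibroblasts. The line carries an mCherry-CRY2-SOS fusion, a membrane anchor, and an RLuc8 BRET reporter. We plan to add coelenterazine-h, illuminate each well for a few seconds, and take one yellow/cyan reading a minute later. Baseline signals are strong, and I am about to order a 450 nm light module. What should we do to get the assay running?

Order a 490 nm module that can deliver 100 ms pulses, with filtering to remove light around 440 nm. That shorter blue light can temporarily weaken RLuc8/coelenterazine-h emission, especially in the cyan channel. Recovery takes up to about two minutes, so your reading could show a raised ratio even when a compound has blocked ERK completely. You could discard good inhibitors as a result.

Calibrate with one pulse, beginning around 55 µW/cm² at the cells. Use mCherry imaging to focus and to find the least light that dependably drives SOS to the membrane. Then record a time course to choose your reading time.

On every plate, include reporter cells without CRY2 that receive both substrate and the pulse. Their ratio should be the same before and after illumination, which is something unlit wells cannot establish. Save the separate channels too, although a cyan decrease alone cannot distinguish dimming from real energy transfer.

This approach has had little testing beyond HeLa cells, so confirm recruitment and a flat control in your fibroblasts before screening.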